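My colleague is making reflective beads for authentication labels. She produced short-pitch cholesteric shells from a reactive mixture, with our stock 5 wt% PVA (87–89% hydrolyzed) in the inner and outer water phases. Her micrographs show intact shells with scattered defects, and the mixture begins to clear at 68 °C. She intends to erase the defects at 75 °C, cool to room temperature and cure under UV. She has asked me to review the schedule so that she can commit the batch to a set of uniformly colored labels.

Melting away defects in the stock PVA is the familiar approach, but it could leave her with nothing to cure. Shells in 5 wt% PVA of 80–89% hydrolysis can look sound throughout heating, then burst within seconds of cooling from isotropic to cholesteric. Longer chains do not prevent this. I recommend the following steps.

1. Confirm the clearing onset, Tc, on the complete reactive mixture, and decide whether anything requires crossing it. For these labels, nothing does. Even shells that survive clearing return with an irregular fan texture, whose randomly oriented helices reorganize very slowly.

2. Drop the 75 °C step and anneal the existing batch in the cholesteric phase, well below Tc. Her PVA starts turning the anchoring from tangential toward normal about 1.5 K below clearing, or about 3 K below with 6% hexanediol diacrylate present. That produces focal conic domains, which would also spoil the uniform reflection.

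3. If another processing need makes clearing unavoidable, remake the shells with 5 wt% PVA of at least 98% hydrolysis in both water phases, dissolved at about 90–95 °C. The 99+% grade at 85–124 kg/mol keeps anchoring tangential up to clearing. This protects the shells, but does not restore their optical quality.

4. Take a small sample through the chosen program, counting intact shells before and after. If it includes clearing, approach Tc at about 0.3 K/min and start filming before cooling. Isolated, strongly birefringent islands warn of rupture, whereas evenly rising birefringence accompanies survival. If shells burst, raise the hydrolysis before changing the ramp.

5. Photopolymerize only when the reflection is uniform, because curing fixes whatever texture is present.

The evidence on survival is qualitative and comes from one family of short-pitch mixtures, so she should let the small sample decide whether the batch goes ahead.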